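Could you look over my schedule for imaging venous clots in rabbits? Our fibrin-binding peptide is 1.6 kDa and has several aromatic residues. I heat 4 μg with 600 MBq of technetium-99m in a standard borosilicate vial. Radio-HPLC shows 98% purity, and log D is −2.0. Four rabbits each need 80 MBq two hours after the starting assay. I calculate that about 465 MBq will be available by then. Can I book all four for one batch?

Please hold the booking until you know how much activity comes out of that vial. A few micrograms of a peptide with hydrophobic residues can leave more than four fifths of the product on untreated glass. HPLC sees only what is dissolved, and a negative log D does not exclude sticky patches on the molecule.

Usable activity is starting activity × recovery × radiochemical purity × decay factor. For now, budget on less than 600 × 0.20 × 0.98 × 0.79, or about 93 MBq. That covers one rabbit at best. Here is what I would do.

1. Move the reaction into silanized glass and try 5, 15 and 30 μg of peptide, with your usual volume and heating. Run an untreated vial alongside.

2. Assay the starting activity, the withdrawn solution and each emptied vial. Recovery is the decay-corrected withdrawn activity divided by the starting activity.

3. Work out each molar activity. Peptide in nmol is 1000 × μg / molecular weight, and MBq divided by nmol gives GBq/μmol. For you, 15 μg is 9.4 nmol, giving 64 GBq/μmol at 600 MBq.

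4. Check biodistribution across a range of molar activities before considering removal of unlabeled peptide, and record the mass each rabbit receives. Modest carrier can improve target uptake, probably by occupying sites elsewhere, while an excess competes at the target. Whether clots behave this way is something you must establish.

5. Select a mass that gives repeatable recovery and good uptake, confirm it at full activity, and redo the dose budget.

The evidence for the size of the loss is thin, and silanized glass with carrier may still retain some product, so let your own readings decide the schedule. If your present vial turns out to release nearly everything, keep it.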